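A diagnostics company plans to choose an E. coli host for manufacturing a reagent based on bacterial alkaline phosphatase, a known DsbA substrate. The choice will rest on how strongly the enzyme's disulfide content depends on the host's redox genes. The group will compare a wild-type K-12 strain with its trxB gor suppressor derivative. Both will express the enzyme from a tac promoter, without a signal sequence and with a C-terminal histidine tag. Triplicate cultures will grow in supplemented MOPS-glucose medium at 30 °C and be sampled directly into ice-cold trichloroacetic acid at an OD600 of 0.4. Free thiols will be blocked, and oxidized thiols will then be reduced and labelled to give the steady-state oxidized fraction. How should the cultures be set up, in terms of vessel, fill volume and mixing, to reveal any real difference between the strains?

The usual choice would be a baffled flask, filled to a tenth of its volume and shaken hard. That convention is designed to keep growth aerobic, so the question is whether it also suits this comparison.

Without a signal sequence, your phosphatase stays in the cytoplasm, so its being a DsbA substrate does not make the DsbA-DsbB respiratory link the relevant oxidant. In the wild type, reduced thioredoxins and glutaredoxins keep it largely reduced. In the trxB gor suppressor, oxidized thioredoxins can donate disulfides. Their oxidizing equivalents come partly from peroxide removal and other oxygen-dependent reactions, so poor or uneven aeration could shrink the difference.

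Could vigorous shaking instead oxidize the enzyme in the wild type and hide the contrast? That is unlikely with both reducing pathways intact and glucose supplying NADPH. Cytoplasmic phosphatase can oxidize when wild-type cells stop growing or wait on ice, but you are sampling growing cells directly into acid, which halts thiol exchange. Could the strains' different growth rates give them different oxygen levels? At a matched OD600 of 0.4 and 30 °C, demand should be well within what a shallow, shaken culture supplies. Static or deeply filled vessels would be much more vulnerable to that confounding, and would also be a poorer guide to an aerated production process.

Use the standard setup, with 25 mL of medium in each 250 mL baffled flask, a vented closure and orbital shaking at about 250 rpm, identically for both strains. I expect mostly reduced enzyme in the wild type and a substantially larger oxidized fraction in the suppressor. I am confident about the direction of that difference, though less so about its size.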